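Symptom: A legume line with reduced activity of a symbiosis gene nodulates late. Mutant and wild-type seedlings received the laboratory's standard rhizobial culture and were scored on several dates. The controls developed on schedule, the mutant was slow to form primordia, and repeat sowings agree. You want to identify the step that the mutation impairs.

Check the bacterial partner before diagnosing an initiation defect. A mediocre strain can hold a weak mutant back by days while wild type keeps normal time, concealing later defects. Repeat sowings only reproduce that pairing.

Action: Inoculate both genotypes in parallel with the standard strain and, separately, a highly compatible one at equal density. To find one, rank strains by wild-type shoot dry weight under low nitrogen. Score curling and infection threads with marked bacteria near day 3. Count primordia, white nodules and pink nodules near days 4, 10 and 18. Compare genotypes within each strain, then test whether the gap changes between strains. Look for late defects by acetylene reduction at three weeks, sections of compatible-strain nodules at four, and shoot dry weight at eight.

Interpretation: Assign shared defects to the allele under your conditions, and call those that change strain-dependent. Evidence for this effect is narrow, so let your own comparison decide. Without a second strain, name the one used and leave the general stage open.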